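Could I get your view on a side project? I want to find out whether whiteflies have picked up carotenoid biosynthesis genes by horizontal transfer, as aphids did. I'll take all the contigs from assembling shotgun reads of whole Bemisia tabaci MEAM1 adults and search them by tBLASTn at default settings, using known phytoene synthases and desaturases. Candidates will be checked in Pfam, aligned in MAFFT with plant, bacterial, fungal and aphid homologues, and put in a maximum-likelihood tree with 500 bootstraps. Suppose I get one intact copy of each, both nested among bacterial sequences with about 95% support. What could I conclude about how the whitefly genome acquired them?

At first sight, two intact genes nested among bacteria with 95% support suggest transfer from a bacterium, independent of the aphids' acquisition from fungi.

But whose DNA is on those contigs? Whole adults contain abundant symbionts, and you're searching the entire assembly. Portiera, the obligate symbiont of whiteflies, has its own carotenoid genes, including phytoene synthase and desaturase. Its DNA will almost certainly be in your reads and would give exactly this result. Neither Pfam nor bootstrap support tells you which genome carries a gene.

I'd first compare the contigs with the Portiera genome and add its proteins to the tree, then examine coverage and neighbouring genes. A near-identical match surrounded by Portiera genes would identify the source. To claim transfer, you'd need linkage to unmistakable insect sequence, confirmed by long reads or PCR across the junctions.

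As it stands, you couldn't conclude that the whitefly genome acquired them at all. The most likely explanation is that you've recovered the symbiont's own genes.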